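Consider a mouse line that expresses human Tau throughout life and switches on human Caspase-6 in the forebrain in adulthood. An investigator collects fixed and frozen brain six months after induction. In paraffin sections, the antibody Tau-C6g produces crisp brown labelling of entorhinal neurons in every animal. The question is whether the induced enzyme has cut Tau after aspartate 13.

Brown deposit forms wherever the primary antibody binds, whatever the molecule beneath it. Tau-C6g binds an unidentified target in paraffin mouse brain, including brain without its epitope. Crisp, consistent labelling therefore does not demonstrate cleavage.

A denaturing western blot is more informative because it sorts proteins by size and accommodates a known product. To make that product, treat about 200 ng of recombinant human Tau with 330 ng of active Caspase-6 at 37°C for one and four hours. Run it alongside intact Tau, digested heat-soluble brain Tau, and about 20 µg each of experimental, Tau-only and wild-type lysates. A positive sample has a Tau-sized Tau-C6g band missing from the wild-type and intact Tau lanes. An excess over Tau-only mice is needed to implicate Caspase-6.

Absence of a band is inconclusive, since the antibody can recognize the recombinant product while missing cleaved brain Tau. The supporting evidence is sparse, and detection in vivo remains unproven. Another staining protocol might serve, provided that epitope-free sections are blank and preadsorption abolishes labelling.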